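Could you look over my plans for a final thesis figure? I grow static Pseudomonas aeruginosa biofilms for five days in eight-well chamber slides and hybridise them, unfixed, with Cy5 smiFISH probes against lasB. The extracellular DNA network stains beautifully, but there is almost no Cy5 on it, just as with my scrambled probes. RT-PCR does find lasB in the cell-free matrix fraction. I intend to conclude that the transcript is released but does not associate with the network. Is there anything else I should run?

Hold that conclusion, because RNA bound to the network would give the same picture. The DNA obstructs probe binding, probably by pairing with the RNA. You need to remove enough of it to admit probes while keeping fibres you can see.

Start with a fresh five-day slide, rinsed gently, with no fixation or permeabilisation. Assign wells to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, made up in 100 mM Tris (pH 7.5) and 25 mM MgCl2, supplemented with CaCl2. Digest at 37°C for 30 minutes. This series is the essential change.

After one nuclease-free water rinse, give the wells 15 minutes in freshly made 40% formamide in 1× SSC at 22°C. Add 100 µL of your hybridisation mix with FLAP-annealed probes, seal the slide and keep it dark at 37°C overnight. Next morning, wash carefully, add 2 µM TOTO-1 for 15 minutes and image, adjusting contrast for fibres rather than dead cells.

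For each dose, assess Cy5 brightness and whether the fibres remain continuous. Threshold the images, then divide Cy5 intensity on DNA-positive pixels by total Cy5 intensity to obtain the Manders coefficient. Take the gentlest treatment that clearly labels continuous fibres. If lasB is there, expect severalfold more signal around 0.05–0.1 mg/mL, although fibres start to fade and break near 0.1. Show the untreated well alongside for structure.

Your present scrambled control tells you little, since undigested fibres are blank anyway. Repeat it at the chosen dose, together with FLAP-only, knockout and sense-strand controls. Include ssrA, which should mark cells and spare fibres. Don't rely on RNase A for confirmation, as the complexed RNA can resist it.

Finally, describe the result as accessible RNA and compare only matching digestions. The approach has had limited testing, so trust your own titration and redo it with each enzyme lot.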